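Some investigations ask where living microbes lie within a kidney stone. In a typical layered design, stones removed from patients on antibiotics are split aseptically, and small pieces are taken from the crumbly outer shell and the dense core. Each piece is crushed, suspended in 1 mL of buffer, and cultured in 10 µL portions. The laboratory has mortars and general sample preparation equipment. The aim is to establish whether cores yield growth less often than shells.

Reduce both layers to a slurry by brief bead beating before comparing their cultures. A quick turn in a mortar may powder the shell while leaving the core in chips that probably retain organisms. Because only 1% of the suspension reaches a plate, the lowest observable count is 100 colony-forming units (CFU) per mL. Antibiotic-exposed material can lie near this threshold, and a difference in release can then masquerade as a difference in colonization.

Begin by calibrating the instrument with expendable pieces of both layers. On a homogenizer rated in revolutions per minute, start with one 15-second cycle at approximately 8,000 rpm. An oscillating bead mill rated in hertz serves the same purpose, but its settings cannot be converted directly. On either machine, choose the shortest run that turns both layers to slurry. A single short cycle appears to recover more cells than it inactivates, but this should not be assumed for prolonged milling.

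Weigh out matching amounts of core and shell. Seal each in a reinforced tube containing metal beads and 1 mL of sterile buffer, for example phosphate-buffered saline with 30% glycerol, and process them alongside a blank. Transfer 10 µL to each of a blood and a MacConkey plate. After 48–72 hours at 37°C in 5% carbon dioxide, identify all colonies, however few, and calculate CFU/mL as 100 times the count. Use the blank and the patient's urine isolates to judge whether scant growth is credible.

Analyze the layers as pairs. If b of n stones grow only from the shell and c only from the core, the difference is (b − c)/n, and the exact McNemar test assesses it.

Brief manual grinding may miss on the order of a quarter of positive stones. This value is provisional and has not been established for separate layers, so verify it on randomized, equal-mass portions. Neither preparation allows these plates to detect anaerobes or every fastidious species.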